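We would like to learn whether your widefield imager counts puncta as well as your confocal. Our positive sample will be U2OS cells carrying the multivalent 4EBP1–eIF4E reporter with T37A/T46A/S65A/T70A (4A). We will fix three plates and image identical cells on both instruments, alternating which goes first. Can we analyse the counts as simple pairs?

Bleaching could penalise the second instrument, but alternating the order balances that.

A mutant used as a standard does raise a question, since supposedly unregulated proteins often keep some response and so shift with conditions. One "blind" mutant light sensor still switches under prolonged blue light, probably by alternative photochemistry. Similarly, 4A can gain puncta when mTORC1 is inhibited, and so understate the maximum. Results elsewhere conflict, so check it against Torin1 if a later project needs a true ceiling, which may take alanines at every serine and threonine.

Here, though, each fixed cell is compared with itself. Whatever mTORC1 did before fixation, both instruments see the same puncta. Go ahead with 4A, calculate the difference for each cell, and summarise agreement by plate.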